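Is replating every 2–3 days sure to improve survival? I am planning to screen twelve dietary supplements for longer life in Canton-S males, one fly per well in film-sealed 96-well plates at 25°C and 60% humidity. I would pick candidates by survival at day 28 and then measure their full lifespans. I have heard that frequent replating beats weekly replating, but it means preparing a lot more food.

Yes, it improves four-week survival in Canton-S males housed like yours, which switching to bigger wells does not. The benefit holds even though the reason for it is unsettled. With weekly changes, you would be ranking supplements partly on deaths caused by housing.

Whether it gives flies their full lifespan is still an open question, so run ordinary vials beside the plates in your follow-up, and switch to vials if the plates fall short. For the screen, replate every supplement group and the controls together every 2–3 days.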